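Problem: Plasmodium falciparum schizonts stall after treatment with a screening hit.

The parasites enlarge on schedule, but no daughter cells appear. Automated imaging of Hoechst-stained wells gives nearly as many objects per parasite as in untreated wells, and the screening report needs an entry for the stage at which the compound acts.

Entering "nuclear division complete, segmentation blocked" could place the arrest a step too late. The software detects DNA masses, and segregated chromosome sets can lie within one undivided nucleus. A parasite that misses its last division may have only about half as many nuclei as objects.

To resolve this, rename the output "Hoechst foci" and count nuclear bodies independently on matched Giemsa thin smears. Keep smearing every two hours until after untreated parasites mature, to detect delay. Check replication by flow cytometry.

Apply one set of bins to both counts. Derive the highest from mature controls of your own strain, so that reaching it generally takes the final division. If the stains disagree in segmented controls, fix the scoring first. Then compare treated and untreated parasites stain by stain.

With normal DNA content and many foci, a shortage of Giemsa nuclei is consistent with failed final division. A normal Giemsa count supports a block confined to segmentation.

Report both counts. The comparison is not well validated across species, and crowded nuclei can merge on smears, so confirm either assignment with a nuclear envelope marker.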